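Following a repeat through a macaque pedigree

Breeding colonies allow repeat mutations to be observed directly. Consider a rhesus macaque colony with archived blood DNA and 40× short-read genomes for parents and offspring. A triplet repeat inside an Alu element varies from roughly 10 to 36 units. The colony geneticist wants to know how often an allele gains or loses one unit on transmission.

This question calls for deep long-read amplicons from every parent and offspring. An allele can fit within a short read yet rarely be spanned with enough flank to place it. At such a locus, standard callers can miscall most carriers of longer alleles. The evidence is narrow and comes from humans, but macaque reads face the same geometry. Retesting only doubtful animals fails because a missed allele can resemble a clean homozygote.

Assign SNP haplotypes from the genomes. Amplify the repeat by long-range PCR from unique sequence outside the Alu, and record product sizes on a gel. Aim for about 3,000 nanopore reads through the repeat per animal, a workable depth whose minimum is unknown. Genotype with a long-read caller such as TRGT, keeping the boundaries fixed. Inspect reads wherever calls conflict with the gel or haplotype, since PCR stutters and favors shorter alleles.

Use one basecalling model across generations, because a change of model could imitate a mutation at any depth. Check a subset by capillary fragment analysis before treating single-unit differences as real.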